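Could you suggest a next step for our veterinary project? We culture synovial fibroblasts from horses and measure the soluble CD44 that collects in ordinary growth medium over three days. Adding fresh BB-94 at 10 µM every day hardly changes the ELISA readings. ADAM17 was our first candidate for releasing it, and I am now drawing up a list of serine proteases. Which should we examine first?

Keep ADAM17 first. Slow, unstimulated shedding can depend on it yet largely survive daily, high-dose BB-94 or GM6001. Evidence for this is limited, so test your horse cells directly.

Establish stable knockdowns with two shRNAs matched to equine ADAM17, alongside a non-targeting control. Blot at the beginning and end of a 72-hour collection, and compare soluble CD44 per cell. A fall with both implicates ADAM17, whatever BB-94 did. Seek support by overexpressing TIMP-3, which should inhibit where TIMP-1 and TIMP-2 do not, and monitor apoptosis. Move on only if thorough depletion clearly changes nothing.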